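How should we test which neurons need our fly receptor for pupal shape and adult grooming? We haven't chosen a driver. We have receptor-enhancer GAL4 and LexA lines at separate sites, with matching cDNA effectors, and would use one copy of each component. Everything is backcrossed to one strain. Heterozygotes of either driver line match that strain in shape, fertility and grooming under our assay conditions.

Most people would worry first about genetic background, but your backcrossing addresses that.

More interesting is that both tools are built around one part, so a defect in it could make them agree falsely. An enhancer fragment from the gene being studied can itself upset a behaviour, concealing its rescue while shape returns, and then an unrelated enhancer is needed. Such interference shows up in animals carrying only the driver. Your heterozygotes are exactly those animals, at the intended dose, and both traits are normal.

Use the receptor-enhancer GAL4 for a standard rescue, with the usual parental controls, and score each trait. If grooming stays defective, pursue cell coverage, along with timing, dose and isoform.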